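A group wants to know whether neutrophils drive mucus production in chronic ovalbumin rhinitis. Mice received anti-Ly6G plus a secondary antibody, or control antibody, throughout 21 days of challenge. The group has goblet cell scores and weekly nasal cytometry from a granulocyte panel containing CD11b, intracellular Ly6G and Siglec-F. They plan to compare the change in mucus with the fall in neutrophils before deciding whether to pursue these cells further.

The mucus comparison depends on which cells disappeared, so begin with what a neutrophil count contains.

On a given day, let control noses average P Siglec-F+ neutrophils and N Siglec-F− neutrophils. Treatment reduces these by fractions a and b, leaving P(1 − a) + N(1 − b). The pooled fractional loss is therefore:

D = (Pa + Nb) / (P + N).

This single equation has two unknowns. If P were a quarter of the total, D = 0.25 could mean that both subsets fell by a quarter, or that every Siglec-F+ cell vanished while the others remained. Those experiments test different hypotheses.

Both fractions must therefore be measured. Divide extravascular CD11b+ intracellular-Ly6G+ cells by Siglec-F, then compute a = 1 − (mean treated Siglec-F+ count / P), and likewise b using N. Repeat at every harvest, with confidence intervals.

Over weeks, a can stay high while b fluctuates. Laboratories disagree on this, so rely on your own estimates. If b is small, unchanged mucus cannot clear Siglec-F− cells. Reduced mucus implicates the lost subset without proving it acted alone.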